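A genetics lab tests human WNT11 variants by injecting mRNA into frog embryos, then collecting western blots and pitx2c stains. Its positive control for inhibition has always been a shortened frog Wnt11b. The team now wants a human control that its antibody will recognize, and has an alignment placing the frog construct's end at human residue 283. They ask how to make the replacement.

Build several tail-free truncations, including 283 and the favored 271. Inhibition requires a fragment that accumulates and interferes, and alignment guarantees neither. Indeed, removing those 12 residues, conserved cysteine included, helps the human inhibitor yet harms the frog one. Since few endpoints have been explored, measure both properties yourself.

Inject equal doses dorsally into siblings, including full-length and frog references. For accumulation, compare loading-corrected human bands with full length. For interference, count absent pitx2c separately from bilateral expression, which suggests excess signaling. Keep the fragment that performs well on both.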